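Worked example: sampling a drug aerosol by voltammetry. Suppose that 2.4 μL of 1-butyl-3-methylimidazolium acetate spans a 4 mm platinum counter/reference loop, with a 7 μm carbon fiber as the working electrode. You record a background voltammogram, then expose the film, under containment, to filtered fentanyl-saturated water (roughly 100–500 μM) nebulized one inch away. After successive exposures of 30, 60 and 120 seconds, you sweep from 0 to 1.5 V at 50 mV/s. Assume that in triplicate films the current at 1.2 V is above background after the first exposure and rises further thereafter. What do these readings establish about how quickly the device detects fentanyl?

Your film collects water along with fentanyl, so start by comparing their amounts. At 100–500 μM, each drug molecule comes with roughly 100,000–500,000 water molecules, and this acetate ionic liquid is very hygroscopic, so much of that water will stay. If the film captured an illustrative 0.25 μL of spray, it would contain about 10–50 μM fentanyl alongside roughly 5 M water and 5 M acetate.

Treating the fiber as a 7 μm disk, with two electrons transferred and a rough diffusion coefficient of 10⁻¹¹ m²/s, that fentanyl would give only about 0.3–1.4 pA. A protruding fiber would give more signal, but also more background. Meanwhile, that much water can lower the viscosity severalfold, alter acetate solvation and shift the platinum quasi-reference. At 1.2 V you are probably near the onset of electrolyte oxidation, where a shift of tens of millivolts can change the background appreciably. With acetate roughly 100,000 times more abundant than the drug, these changes could easily match or exceed its signal. They would also grow with exposure and reproduce across three films.

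Timing is a smaller concern. The sweep takes 24 seconds to reach 1.2 V, and successive exposures accumulate to 30, 90 and 210 seconds. The film averages about 0.2 mm thick, so diffusive mixing takes minutes, and water will probably reach the electrode ahead of fentanyl.

The readings establish that the device responds to 30 seconds of aqueous aerosol, read out after about a minute in total. They do not establish a fentanyl detection time, because water uptake alone could plausibly produce the whole pattern. Run fresh films through the same schedule with nebulized drug-free water, and spike equally hydrated films with fentanyl to locate its wave, ideally against an internal redox standard. The shortest exposure giving that wave clearly above the matched water blank, plus the readout time, is your detection time.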